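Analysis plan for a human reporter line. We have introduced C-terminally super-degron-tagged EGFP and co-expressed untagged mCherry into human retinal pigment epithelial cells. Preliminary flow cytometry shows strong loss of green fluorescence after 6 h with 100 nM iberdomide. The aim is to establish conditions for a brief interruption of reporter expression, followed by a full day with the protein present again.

Rationale. We will select the concentration by how well the reporter returns as well as how far it falls. In mouse cells, washout after 0.1–1 μM gives a rise at 3 h that reverses by 6 h, even with a repeat wash. About 10 nM depletes almost as rapidly and allows a return to roughly 70% that lasts to 24 h. Strong depletion at 100 nM therefore does not justify keeping that dose. Human cells can be 10–100 times more sensitive, and their recovery cannot be assumed from mouse behavior, so we will titrate lower and measure it directly.

Treatment. Cells will receive 0.1, 0.3, 1, 3 or 10 nM for 6 h. Every concentration will proceed through rinsing and replacement with drug-free medium. Controls will comprise identically rinsed vehicle wells and wells kept in drug.

Sampling. We will collect cells before dosing and at 0, 3, 6 and 24 h after washout. Any estimate of recovery rate will require additional samples before 3 h.

Calculation. Within the mCherry-positive gate, we will use geometric means to compute R = (EGFP − background)/mCherry. The reported level will be R for treated cells divided by R for time-matched vehicle cells.

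Decision rule. For this project, adequate depletion means no more than 20% remaining at washout. We will choose the lowest concentration that meets this requirement and then recovers, with its 6 h and 24 h levels near or above its 3 h level. Complete restoration will not be required, and a rise at 3 h alone will not count as success.

Contingencies. A decline between 3 and 6 h will be reported as relapse and will not be fitted with a steadily increasing curve. We will respond by reducing the concentration before adding washes, because the benefit of more intensive washing is untested. Any later target protein will receive its own degradation and recovery checks.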